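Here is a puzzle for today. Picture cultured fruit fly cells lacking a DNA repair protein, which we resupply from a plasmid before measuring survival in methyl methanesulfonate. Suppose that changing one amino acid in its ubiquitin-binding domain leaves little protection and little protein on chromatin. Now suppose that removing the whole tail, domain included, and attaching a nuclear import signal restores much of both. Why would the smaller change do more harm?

The size of an edit is a poor guide to how much it disturbs. Neither of our proteins should have a working domain, yet one protects the cells. So lacking that domain is not, by itself, enough to produce the severe defect. Had we made only the point mutant, we would have missed that.

This pattern is known for Polη expressed ectopically in Polη-deficient human fibroblasts. A point mutant of its ubiquitin-binding zinc finger can accumulate poorly on chromatin, while a nuclear-targeted truncation gets there and gives much better UV survival. Even there, the reason is open. Perhaps the substitution has a side effect. Or perhaps the full-length protein really needs ubiquitin binding, and the short one escapes that need by losing an inhibitory region or reaching higher nuclear levels. We cannot assume that any of these explains our fly protein.

So what do we do at the bench? First, give all the constructs the same import signal and bring their expression to comparable levels. Check total protein by immunoblot and nuclear entry by microscopy.

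Second, look at what else was in that tail. If it held another binding motif, mutate that motif alone in the full-length protein.

Third, repeat the survival assay with everything side by side, including wild type and empty vector. Fractionate treated cells and blot the chromatin again. Counting nuclear foci won't do, because a protein can be on chromatin without forming them.

Fourth, remove only the domain, or try another substitution, to see whether the outcome follows the loss of binding or the particular edit.

You will be tempted to believe the truncation because it works. But it only tells you what a shortened, artificially targeted protein can do. For now, write that substantial rescue is possible without the domain and that the requirement is construct-dependent.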